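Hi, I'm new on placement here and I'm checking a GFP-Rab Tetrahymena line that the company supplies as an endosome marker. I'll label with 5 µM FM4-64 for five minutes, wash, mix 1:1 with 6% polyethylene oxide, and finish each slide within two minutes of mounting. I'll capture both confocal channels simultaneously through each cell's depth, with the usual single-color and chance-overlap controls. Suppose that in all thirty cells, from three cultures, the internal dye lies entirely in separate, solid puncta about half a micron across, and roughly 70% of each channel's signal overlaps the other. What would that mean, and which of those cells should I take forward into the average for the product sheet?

We should first ask where FM4-64 can go in a ciliate, because it follows membrane taken in by any route. Tetrahymena makes small endocytic vesicles beside its cilia, but also forms food vacuoles at its mouth, and overlap with those would mean something different. Food vacuoles are several microns across, though, and would appear as rings or large filled bodies. We have only separate half-micron puncta throughout each cell's depth, so that explanation doesn't fit. Damaged cells would show widespread internal membrane staining, which is also absent.

Could the mounting mislead us? We end up with 3% polyethylene oxide, which slows swimming, and finishing within two minutes leaves little time for drying or oxygen depletion. Some movement may remain, but simultaneous capture shifts both colors together. It does allow GFP emission to leak into the dye channel, which is exactly what our single-color controls address, while the chance-overlap control covers coincidence in a crowded cytoplasm.

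Then we have the 70% itself. Because it holds in both directions, we aren't just seeing abundant GFP covering a little dye. Nor should we expect complete overlap, since a short pulse needn't reach every Rab-positive compartment, and some dye will be in vesicles without that Rab. Puncta this small are near the resolution limit, so we can assign both signals to the same spots without claiming a precise endosome subtype.

Finally, nothing described separates one cell from another. The pattern holds across three cultures, and picking the brightest or best-overlapping cells would only inflate the figure.

Take all thirty cells forward. With the planned controls behaving normally, we can be quite confident that the GFP-Rab marks endosomes. Average within each culture, then report the mean and spread of the three culture values for each direction, describing the result as roughly 70% mutual overlap with FM4-64-positive endocytic puncta after five minutes of labeling.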